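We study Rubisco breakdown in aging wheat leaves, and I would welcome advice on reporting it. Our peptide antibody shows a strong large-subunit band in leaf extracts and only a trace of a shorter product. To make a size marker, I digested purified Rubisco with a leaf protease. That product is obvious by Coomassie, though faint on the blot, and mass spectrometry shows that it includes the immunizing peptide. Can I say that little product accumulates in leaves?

Your marker stains clearly yet blots faintly, although it contains the epitope. That suggests your blot detects this product inefficiently, so the trace in leaves could represent a substantial pool. Denaturation does not ensure equal signal per molecule, and a longer exposure will not correct the ratio.

Turn the marker into a calibrator. Run matching dilutions for staining and blotting, and keep those within both linear ranges. For the intact subunit and the product, divide stain intensity by sequence-calculated mass to estimate relative moles. Divide blot signal by that estimate to get each response factor, r. This bias is too poorly characterized to borrow a factor, and yours will be approximate because dye binding varies.

Add digest to already denatured leaf extract to confirm the factors and find the product's detection limit. Then convert leaf intensities I into percentages of these two forms with 100 × (I/r)/Σ(I/r), testing the calculation against a second stained digest. If the product remains barely visible, change antibodies before claiming that little accumulates.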